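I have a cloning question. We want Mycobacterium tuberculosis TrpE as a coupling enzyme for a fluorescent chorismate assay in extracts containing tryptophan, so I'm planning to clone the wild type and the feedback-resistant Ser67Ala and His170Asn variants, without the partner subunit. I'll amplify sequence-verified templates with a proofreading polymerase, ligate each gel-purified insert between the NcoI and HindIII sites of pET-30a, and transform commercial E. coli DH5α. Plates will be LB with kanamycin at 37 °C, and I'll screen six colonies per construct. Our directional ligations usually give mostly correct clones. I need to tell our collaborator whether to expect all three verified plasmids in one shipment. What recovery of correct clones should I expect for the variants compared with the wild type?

Your three inserts are the same length, differ at single codons, and go into the same sites of the same vector. Amplification and ligation should barely distinguish them, so the natural expectation is equal recovery.

If the wild type came through and the variants did not, the most plausible explanation would be selection against their activity. An anthranilate synthase that ignores tryptophan could drain chorismate, which the cell needs for aromatic amino acids, folate and quinones. The tryptophan in LB would restrain the wild type while leaving the variants active. Omitting the partner subunit does not entirely remove this possibility, because TrpE can use ammonia directly.

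For that to happen, though, the cells must make a meaningful amount of enzyme. In pET-30a the gene sits behind a T7 promoter, and DH5α has no T7 RNA polymerase. Stray transcription by the host polymerase should yield very little protein. That protein would also be working with little free ammonia, in a medium that supplies aromatic amino acids and represses the host's own potential partner subunit. Several unfavourable steps would have to be overcome together, so I do not expect appreciable selection during cloning.

The remaining hazards are ordinary ones. A GC-rich mycobacterial gene can amplify poorly, but that would affect all three constructs and show on your gel. An internal NcoI or HindIII site would also be shared, unless a mutated codon happened to create one. Polymerase errors should be uncommon in a gene of about 1.5 kilobases copied with proofreading.

Now consider whether six colonies are enough. If we take your usual success to mean a modest 60 percent, the chance of six independent colonies all being wrong is about 0.4 percent. Across three constructs, that is roughly one percent, so an everyday failed reaction is a greater threat than unlucky picking.

Expect mostly correct clones for both variants, about four or five out of six, just as for the wild type. Tell your collaborator to plan on one shipment, sent once you have sequenced each complete insert and its junctions. I am quite confident that feedback resistance will not delay it.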